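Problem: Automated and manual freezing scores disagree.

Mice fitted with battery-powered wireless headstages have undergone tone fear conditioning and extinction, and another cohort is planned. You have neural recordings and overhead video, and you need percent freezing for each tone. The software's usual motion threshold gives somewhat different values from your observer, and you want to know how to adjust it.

A mouse resting its headstage against the floor or wall can look frozen to software and observers alike, so matching their scores validates nothing.

Before adjusting anything, film habituated, unconditioned mice from the side for a full session, with and without the device. If it causes nose-down or tilted propping, or extra immobility beyond daily variation, lighten it and repeat. Calibrate once posture is normal. If ambiguity stays common, report freezing only from a separate, device-free cohort given the same protocol. Evidence is thin and establishes no safe weight, so test your own assembly.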